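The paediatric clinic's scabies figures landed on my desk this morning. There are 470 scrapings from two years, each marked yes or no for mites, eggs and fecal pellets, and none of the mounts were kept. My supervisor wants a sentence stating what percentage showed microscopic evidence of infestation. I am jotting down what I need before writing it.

Three noes might still describe a slide carrying a sliced-off leg or an empty half shell. Such remnants often occur without whole specimens, so I must ask whether our readers consistently counted them.

If they did not, I will divide the recorded positives by 470, call that a minimum, and explain that fragments had no separate entry. I cannot claim the others showed nothing. I will also give the log two illustrated fields, one for mite pieces (mouthparts, partial bodies or legs) and one for broken shells (split, halved or in scraps).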